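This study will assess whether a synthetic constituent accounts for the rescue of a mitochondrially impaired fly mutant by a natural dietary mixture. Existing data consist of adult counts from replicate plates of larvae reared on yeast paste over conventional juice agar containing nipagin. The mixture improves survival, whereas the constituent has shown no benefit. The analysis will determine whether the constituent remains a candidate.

Retest the constituent with and without nipagin before rejecting or reformulating it. This preservative can harm mitochondria and conceal a synthetic supplement's benefit despite a working natural control. Both media will carry unsupplemented, constituent and mixture groups at unchanged doses, with healthy flies included throughout to detect adverse effects. Benefit is supplemented minus unsupplemented survival on the same medium. The primary estimate is benefit without nipagin minus benefit with it, with a confidence interval based on plates. Because prior evidence covers only one mutant, masking will be claimed only if this estimate supports it.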